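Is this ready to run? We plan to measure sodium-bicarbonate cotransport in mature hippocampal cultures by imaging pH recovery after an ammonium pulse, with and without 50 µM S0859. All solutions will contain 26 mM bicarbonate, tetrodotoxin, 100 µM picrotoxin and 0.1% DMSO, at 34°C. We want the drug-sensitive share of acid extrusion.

Solvent effects are the usual worry, but your DMSO is matched across solutions.

You are sizing a process by subtraction, which goes wrong when the blocker also stops something else that feeds the measurement. Aminooxyacetate, meant to stop bacteria making hydrogen sulfide, can raise their output, probably by inhibiting enzymes that consume it. S0859 has a second action too: at 50 µM it can abolish GABA-A responses within minutes, while sparing glutamatergic currents. Its effects on GABA-dependent activity therefore cannot simply be credited to cotransport.

For that to mislead you, the receptors must be working before the drug arrives. Your picrotoxin blocks them throughout both conditions, so their loss cannot enter the difference.

Go ahead as planned. Calibrate the dye, compare recovery rates at the same intracellular pH, and divide the fall in rate by the control rate. Report that as the S0859-sensitive share of acid extrusion.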